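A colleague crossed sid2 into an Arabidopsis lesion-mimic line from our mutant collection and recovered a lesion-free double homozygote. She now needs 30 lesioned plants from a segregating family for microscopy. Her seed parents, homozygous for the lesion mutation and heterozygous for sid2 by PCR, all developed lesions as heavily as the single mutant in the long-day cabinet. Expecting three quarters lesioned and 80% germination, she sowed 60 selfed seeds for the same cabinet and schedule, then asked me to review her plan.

A plan like this goes wrong when a single suppressor copy prevents lesions. That happens with sid2 in atips1, where heterozygotes stay clean and only a quarter of a selfed family is lesioned. Here, though, the seed parents were themselves confirmed heterozygotes, and they formed full lesions under the conditions she will use. Suppression is recessive in this background, and her usual expectation is right.

The calculation follows directly. The lesioned fraction is p = a/4 + b/2 + c/4, where the letters stand for lesion frequencies at zero, one and two copies of sid2. The single mutant supplies a = 1, the parents supply b = 1, and the double homozygote supplies c = 0. Thus p = 0.75.

For roughly 97.5% confidence of meeting her target, the number of plants N must make Np − 2√(Np(1−p)) at least 30. At N = 48, this is 36 − 6, or exactly 30. Dividing 48 by her germination rate of 0.8 gives the 60 seeds she sowed.

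She should grow the usual single-mutant controls alongside, with matching light, day length and age at induction, so that a failed induction would be obvious. Once those controls show lesions, she can score the family and test the counts against three lesioned to one clean.

The lesioned group will contain about two heterozygotes for each plant with two working SID2 copies. The clean quarter can be read as double homozygotes, with routine PCR confirmation for any kept as stock.

There is no reason to enlarge the sowing or run a separate heterozygote test. She should go ahead as planned.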